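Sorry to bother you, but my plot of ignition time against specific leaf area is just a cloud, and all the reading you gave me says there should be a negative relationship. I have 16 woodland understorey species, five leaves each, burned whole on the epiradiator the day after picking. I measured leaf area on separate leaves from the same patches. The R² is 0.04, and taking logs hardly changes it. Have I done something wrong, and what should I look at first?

You probably haven't done anything wrong. My best bet is that differences in water content are hiding the relationship. Specific leaf area (SLA) is based on dry mass, but a fresh leaf also has to heat and lose much of its water before igniting. Understorey leaves with high SLA are often very watery, so the two effects can cancel. Check whether the papers used fresh or dried leaves.

Look first at water per unit area, which is fresh mass minus dry mass, divided by area. If you have those weights, plot ignition time against that, then try a regression with both SLA and moisture content, using species means. If you don't, collect five more leaves per species, weigh and scan them fresh, and reweigh after 72 hours at 70 °C.

Check too whether your times bunch near zero. Fine leaves laid directly on the disc can ignite as fast as you place them, hiding species differences, though fresh broad leaves may be slow enough. If yours do bunch, hold them on wire mesh about 1 cm above the disc and time from video. Adjust the height until the thinnest show a clear delay and the wettest still flame, then keep it fixed.

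The next possibility is that your species span too little SLA, as they are all shade plants, while published trends often include tough evergreens. If your range is only about twofold, a weak trend is unsurprising, and adding a few species such as holly and ivy would help more than extra replicates.

Then look at the scatter among each species' five leaves. Whole leaves differ in size and curl away from the heater, and they may have wilted unevenly overnight. If the scatter within species rivals that between them, use ten equal-sized pieces per species, kept sealed in the fridge and weighed just before burning. Measuring SLA on separate leaves is normal, but do check the units, that you used dry mass, and that any failures to ignite weren't entered as zeros.

The most useful follow-up would be to burn dried leaves of the same species, using the mesh if they ignite too fast to time. If the negative trend appears, water was masking it. If it doesn't, that is still a reportable result, though 16 species can easily miss a moderate relationship. And it's no bother at all, so bring the plot and spreadsheet along when we next meet.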